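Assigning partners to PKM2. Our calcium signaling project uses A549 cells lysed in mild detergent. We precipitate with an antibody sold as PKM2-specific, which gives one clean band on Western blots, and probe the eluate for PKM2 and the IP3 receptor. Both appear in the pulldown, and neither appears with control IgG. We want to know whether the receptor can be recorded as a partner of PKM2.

An antibody that is selective on denatured protein can still capture the splice isoform PKM1 from native lysate, along with its partners. IgG cannot reveal this.

1. Compare the antibody's target region in both isoforms, and obtain a selective PKM1 detection antibody, so that unwanted capture becomes visible.
2. Probe input, IgG and IP lanes for the receptor, PKM2 and PKM1. Use duplicate membranes, because the isoforms migrate together.
3. Include PKM1 even when its input lane looks empty, because precipitation concentrates it.
4. Repeat the pulldown identically in PKM2-knockout lysate. This step matters most, since PKM1 could otherwise arrive in mixed oligomers with PKM2. Knockdown leaves some bait behind.
5. Compare PKM1 in both inputs, because a rise after knockout can exaggerate cross-capture.

If PKM1 and the receptor vanish from the knockout pulldown but remain in its input, receptor recovery depends on PKM2. If both persist above IgG, record the isoform as unresolved and try another antibody validated by knockout IP. How often antibodies fail this way is unknown, so test each one.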